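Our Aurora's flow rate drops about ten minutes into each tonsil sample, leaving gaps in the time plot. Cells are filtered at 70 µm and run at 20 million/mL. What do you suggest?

This is most likely a partial clog from cells settling and clumping again after filtering. Tonsil contains many fragile cells that release sticky DNA, and 20 million/mL makes that worse.

Treat with DNase I at about 50 to 100 µg/mL for 15 minutes at room temperature in buffer containing magnesium and calcium, without EDTA. Then wash into cold PBS with 1 to 2% FBS and 2 mM EDTA, dilute to 5 to 10 million/mL, and pass through a 35 to 40 µm mesh immediately before loading. Run aliquots lasting about five minutes each, keeping the rest on ice, with a vortex before each and a SIT flush between. If viability is poor, remove dead cells with Ficoll or a depletion kit before staining.

Start with a Clean Flow Cell cycle, since debris from earlier runs can seed new clogs, then run beads for 15 to 20 minutes at your usual flow rate. If they run steadily, the sample is the problem. If they also drop out, check the sheath level and tank connections, purge air from the sheath filter and do a Long Clean. If that fails, ask Cytek to check the sample line and flow sensor.

Your existing files are probably usable once you remove the unstable stretches with a time gate or PeacoQC, but don't trust their volumetric counts.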